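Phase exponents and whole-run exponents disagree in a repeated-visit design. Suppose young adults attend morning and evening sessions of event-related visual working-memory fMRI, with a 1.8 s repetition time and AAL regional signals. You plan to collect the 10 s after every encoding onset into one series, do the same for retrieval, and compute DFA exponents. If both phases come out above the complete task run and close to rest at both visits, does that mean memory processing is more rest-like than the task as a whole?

**Diagnosis.** This pattern is expected from the processing. In such recordings, joining short, phase-locked segments generally gives a higher exponent, H, than the intact task run. Rest falls slightly when it is segmented and shuffled, and with both changes most of the task-rest gap disappears. A difference between a spliced series and an intact run therefore cannot be read as cognitive. The reason for the rise is unsettled. The shorter scaling range may emphasise haemodynamic smoothness, or joining may alter the rhythm of evoked responses. Identically processed conditions can be compared under either explanation.

**Remedy.**

1. Average the preprocessed BOLD signal within each region.
2. For each visit and phase, cut 10 s from every onset and join the pieces in order. Start with sixty segments, and use the same number throughout.
3. Cut an equal length of that visit's rest into nonoverlapping 10 s pieces, then shuffle and join them. This is the resting reference, although its different order and gaps may leave some processing bias.
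4. Subtract each series' mean and take the cumulative sum. Divide it into windows of length s from both ends, remove a quadratic from each window, and calculate the root mean square residual, F(s).
5. Average F(s) across sessions for each region and condition, keeping morning and evening separate. Fit log F(s) against log s over the same small scales in every case.
6. Model the conditions with regions as random effects, and inspect the regional profiles. Encoding is only slightly below retrieval overall, whereas visual and motor regions stay well below rest during verbal encoding.

**What to report.** Drop the claim that memory processing is more rest-like than the whole task. Give global and regional contrasts among spliced encoding, spliced retrieval and shuffled rest at each visit, and describe them as differences between conditions.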